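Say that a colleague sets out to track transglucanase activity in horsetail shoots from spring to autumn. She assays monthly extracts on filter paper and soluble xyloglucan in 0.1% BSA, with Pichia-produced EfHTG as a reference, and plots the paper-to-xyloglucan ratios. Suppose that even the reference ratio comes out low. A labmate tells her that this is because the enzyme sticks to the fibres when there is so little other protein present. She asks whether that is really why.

Sticking is possible but unproven. Less active EfHTG can be washed out after contact with cellulose, and BSA limits that loss, but inactivation on the fibres could also explain this. What is established is that percent-level BSA greatly raises the recombinant enzyme's paper activity while barely changing soluble activity.

Her plot is therefore premature. She should test the reference and early- and late-season extracts on both donors at 0.1% and 3% BSA, using triplicates and heat-inactivated blanks. If paper activity increases, she should rerun the series in the higher range and label every ratio with its BSA level.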